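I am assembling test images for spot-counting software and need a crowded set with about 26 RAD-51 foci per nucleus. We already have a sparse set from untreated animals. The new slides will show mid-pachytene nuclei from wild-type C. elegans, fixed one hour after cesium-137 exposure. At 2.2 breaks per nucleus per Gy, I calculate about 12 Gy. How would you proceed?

Using 12 Gy would leave your images about half as crowded as intended. Each Gy adds only about 0.7 foci, a third of the predicted breaks, so expect roughly 12 in total at 10 Gy and 25 at 30 Gy. Use dose ≈ (target − 5) / 0.7, giving 30 Gy. Findings vary between labs, so count foci by hand at 0, 10, 20, 30 and 45 Gy, interpolate, and confirm in new worms. Avoid 60 Gy or more for realistic images, since such doses also redistribute foci along chromosomes.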